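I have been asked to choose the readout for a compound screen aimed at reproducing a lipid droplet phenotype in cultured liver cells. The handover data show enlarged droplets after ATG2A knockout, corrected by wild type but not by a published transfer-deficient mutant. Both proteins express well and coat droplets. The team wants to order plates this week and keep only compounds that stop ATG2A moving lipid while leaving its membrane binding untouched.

That filter assumes transfer is the activity that matters. Yet coating droplets tells me nothing about catching a second membrane. If the mutant also tethers poorly, we might discard the very compounds we want. Evidence for such defects is thin, so I will test ours, titrating both purified proteins for liposome capture on membrane-coated beads, with a no-protein blank, and measuring transfer under matched conditions. If capture is normal below saturation and transfer is lost, I can justify the filter. Otherwise, I will keep hits against either activity.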